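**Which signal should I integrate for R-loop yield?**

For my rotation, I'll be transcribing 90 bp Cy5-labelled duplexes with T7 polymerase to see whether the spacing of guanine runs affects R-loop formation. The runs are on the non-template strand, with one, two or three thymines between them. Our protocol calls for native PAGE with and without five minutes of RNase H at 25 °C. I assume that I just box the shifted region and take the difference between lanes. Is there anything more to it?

There is, because the spacing you're varying also changes how much that digest removes.

Expect two main shifted bands, both R-loops. The upper contains a G-quadruplex built from DNA and RNA together, and your treatment clears it. The lower contains a quadruplex within the displaced DNA strand, and some of it survives. Fewer thymines mean more survival, so subtraction penalises your closest spacing and distorts the trend you're after. Higher quadruplex stability might be why, although shortening the loops also makes the hybrid shorter and richer in G.

Here's what to do.

1. Set up three transcriptions per duplex, using normal GTP, 1 mM ITP plus 4 mM GMP in its place, or 1 mM 7-deaza-GTP plus 4 mM GMP in its place. ITP prevents both R-loops, and the deaza analogue suppresses the upper one alone.

2. Make a quadruplex-only reference by taking untranscribed duplex to 95 °C in 100 mM KCl and 40% PEG-200, then cooling at 1 °C per minute. It will sit well below both bands.

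3. Test your digest, since different labs see different degrees of resistance. Give portions of the normal reaction no enzyme, 5 minutes at 25 °C, or 15 to 30 minutes at 37 °C, using 2.5 U RNase H per 20 µL. That last condition can clear even short-loop R-loops.

4. Stop everything with about 0.08% SDS and 10 mM EDTA right before loading. If you skip the SDS, part of the lower species turns up in extra bands above.

5. Scan with direct Cy5 excitation. Don't box anything as an R-loop if it matches the reference or persists in the ITP lane.

You can keep subtraction if your chosen digest wipes out both bands on all three duplexes. Failing that, use the no-enzyme lane and report 100 × (lower R-loop band + upper R-loop band) / total lane DNA signal.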